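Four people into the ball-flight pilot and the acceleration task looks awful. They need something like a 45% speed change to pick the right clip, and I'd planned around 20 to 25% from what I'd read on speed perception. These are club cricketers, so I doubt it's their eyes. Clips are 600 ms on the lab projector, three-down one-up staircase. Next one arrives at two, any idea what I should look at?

Probably nothing is wrong, as 45% is a believable threshold for this task. Figures for speed perception usually come from comparing two separate constant speeds. People are often worse at spotting acceleration within a brief clip, because the visual system averages speed over time, and I wouldn't expect cricketers to be exempt.

Before two, I'd do the following.

1. Plot the four staircases. If the reversals settle around a level, believe it. If they're still descending or hitting a ceiling, start at 70 to 80%, allow more headroom and run 10 to 12 reversals.
2. Check how the percentage is defined. A rise of 45% from the starting speed is 37% of the mean speed, or only 18% either side of it. If your steady clip runs at that mean, people can just compare end speeds, so use (end speed − steady speed)/steady speed. That would give 18%, close to what you planned. Your staircase also targets 79% correct, a little stricter than the common 75%.
3. Add a dozen easy practice trials with feedback, plus a five-minute block asking which of two constant-speed clips is faster.

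That extra block is your best check. If it gives roughly 5 to 20% while acceleration stays clearly higher on the same scale, the difference is real and you can plan around it. If both are poor, look for dropped frames or a mismatch between clip and projector frame rates, and turn off motion smoothing.

Keep the clips at 600 ms today so that all five people are comparable.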